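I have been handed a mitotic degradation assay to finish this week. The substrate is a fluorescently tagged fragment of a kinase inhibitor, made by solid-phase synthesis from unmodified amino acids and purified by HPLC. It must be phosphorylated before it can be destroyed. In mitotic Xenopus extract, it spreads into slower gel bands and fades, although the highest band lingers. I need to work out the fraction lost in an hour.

Does that lingering band call for a different preparation? It might if this were a reticulocyte translation, where lysate kinases can start a protein toward protective hyperphosphorylation. Then I would compare it with a portion treated with phosphatase beads. But this fragment was chemically synthesized without phosphates, so it acquires all of them in the extract. I will add it directly, as usual. I will sum the fluorescence of every intact form, divide by the time-zero total, and subtract from one, with interphase and proteasome-inhibited controls and repeats in independent extracts.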